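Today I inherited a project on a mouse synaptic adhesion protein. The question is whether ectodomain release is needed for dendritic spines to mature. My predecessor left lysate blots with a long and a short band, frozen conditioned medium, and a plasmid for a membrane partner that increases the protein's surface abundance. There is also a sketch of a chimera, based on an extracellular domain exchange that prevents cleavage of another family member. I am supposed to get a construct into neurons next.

Bands like these arise when a protease cuts an accessible stretch, freeing the ectodomain and leaving the tail behind. A borrowed exchange may miss that stretch, or the protease may tolerate the replacement. Meanwhile, it can disrupt other contacts. In culture, Drosophila Robo3 carrying Robo1's protective Frazzled swap remains cleaved and loses detectable association with RPTP69d, which normally raises its surface level. I cannot generalize from one construct, but I can check mine.

So I will first tag both ends and determine the short fragment's new terminus by mass spectrometry. I will then make several minimal edits there.

With expression matched to wild type, I want less ectodomain in the medium and a clearly lower value of short/(short + long) on the tail-tag blot. Just as importantly, I want intact co-immunoprecipitation with the ligand and membrane partner. Adding that partner must also produce the usual increase in unpermeabilized staining divided by total tag fluorescence.

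Passing mutants get their cleavage retested in neurons. If none passes, abnormal spines could reflect a lost interaction, and I will say so.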